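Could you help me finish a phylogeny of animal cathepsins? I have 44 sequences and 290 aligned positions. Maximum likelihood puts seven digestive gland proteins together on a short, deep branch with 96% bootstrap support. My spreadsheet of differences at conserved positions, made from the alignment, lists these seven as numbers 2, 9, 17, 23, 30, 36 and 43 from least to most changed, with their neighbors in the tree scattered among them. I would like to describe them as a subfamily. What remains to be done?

You can go ahead with ordinary validation. A deep group needs extra scrutiny when it collects the least changed sequences, because faster lineages can attract each other and leave the slow ones united by ancestral residues. Your seven span nearly the whole range of divergence, measured without the tree, and so do their neighbors. Sorting by rate would split this group up, so it does not explain your result.

1. Inspect the alignment. Confirm that you are comparing the same domain throughout, remove fragments and doubtful columns, and rebuild the tree. Misaligned regions can supply false shared characters.

2. Test each sequence's amino acid composition against the mean by chi-square. If any fail, rerun without them, since similar composition can join unrelated proteins.

3. Choose a substitution model by fit, allowing rates to vary among sites. Repeat the search and bootstrap under another plausible model, and run a Bayesian analysis, checking that independent runs converge.

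4. Drop the longest branches and rebuild. One of your seven will probably go with them, so ask whether the remaining members stay together.

5. Vary the sampling. Change the outgroup, add available homologs from poorly represented animals, and leave out each member in turn. The group should not depend on any one sequence.

6. Mark known functional differences on the tree. Your proteins share a tissue, so check whether they also share a constraint that could favor the same residues independently.

7. Look for a shared insertion, deletion or intron position that other cathepsins lack. This would give evidence beyond the substitutions used to build the tree.

If the group survives and function does not account for it, describe it as a provisional subfamily, giving the support values and the analyses you tried. Your data give no reason to discount the bootstrap value on grounds of unequal rates.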